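A hasty reader of a simulation might conclude that a protein site prefers magnesium to calcium. Yet scaling both ions' charges by one customary factor can make calcium bind too weakly, probably because it really retains more charge. The setting creates the preference.

Similarly, screening fungal glutathione transferases only with their usual partner, glutathione, makes some look unable to cleave a test ester. They cleave it when the partner is omitted, probably because the two compete for space. In both cases, a uniform condition handicaps certain candidates.

**Exercise**

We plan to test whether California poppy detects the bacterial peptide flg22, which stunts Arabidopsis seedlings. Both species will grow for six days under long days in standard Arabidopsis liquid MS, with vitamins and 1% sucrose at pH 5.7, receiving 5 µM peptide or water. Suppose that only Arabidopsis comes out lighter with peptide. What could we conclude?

**Solution**

Two species face a test tuned to just one, so the newcomer may fail through mismatch alone. The medium corresponds to the customary scaling factor, and its sucrose, like glutathione, is a routine addition that might suppress the signal. In cultivated poppy, sucrose medium can mask flg22 growth inhibition, possibly by offsetting the cost of defence. For California poppy this is only a suspicion, but "cannot detect flg22" could be a false verdict.

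We could conclude that the peptide works, but Arabidopsis cannot vouch for the medium. Repeat with water and flg22 in both sucrose-free and 1% sucrose MS, matching salt strength and medium replacement. Weigh at least eight seedlings per group, in independent experiments. If sugar is responsible, inhibition should emerge without it, and the sucrose-free medium should be adopted, provided its controls are healthy.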